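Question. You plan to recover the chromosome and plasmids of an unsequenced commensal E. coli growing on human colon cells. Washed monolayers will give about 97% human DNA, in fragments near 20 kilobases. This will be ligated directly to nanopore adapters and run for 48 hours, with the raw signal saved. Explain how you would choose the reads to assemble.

Model answer. The target is a small minority, and the tempting course is to define it as whatever survives removal of the majority. Such an indiscriminate measure includes other contributors, which matter more as the target becomes scarcer. For example, a fluorescent probe for the lipid phosphatidylserine lights up yeast vesicles that contain none, for unknown reasons. Crediting all the fluorescence to the lipid makes nearly depleted vesicles look well supplied.

Here the background consists of human repeats, and probably poor reads, that escape alignment to the host. These can greatly outnumber the bacterial reads. Assembling them all would overstate depth and could tangle the chromosome and yield false plasmids.

Non-host reads therefore need positive evidence of bacterial origin. Dam 6-methyladenine supplies it, because mammals lack Dam and the mark can be called reliably without a bacterial reference. I would basecall with a suitable modification model, keep the tags, and set human-aligned reads aside as negative controls. At each Dam site, I would count probabilities above 0.8 as methylated and below 0.2 as unmethylated. Initially I would require three called sites per read, at least half methylated, adjusting until almost no human controls pass. Only the selected reads would enter the depth estimate and assembly.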